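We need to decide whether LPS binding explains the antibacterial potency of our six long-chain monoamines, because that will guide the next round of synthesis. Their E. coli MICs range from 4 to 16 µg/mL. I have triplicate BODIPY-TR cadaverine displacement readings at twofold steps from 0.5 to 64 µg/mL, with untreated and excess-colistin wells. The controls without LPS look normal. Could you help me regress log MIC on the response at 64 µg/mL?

Before running any regression, plot each full curve and keep only its rising portion for your binding measure. Your chosen dose is four to sixteen times the MIC, and signals from such amines can fall from about twice the MIC. Your most potent compound could therefore look like your poorest binder. Released probe probably quenches itself in mixed amine–LPS micelles, which cannot form in your LPS-free controls. That explanation is untested and the threshold rests on few compounds, so let your own curves set the cutoff.

Calculate 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS plus probe, and Fref is the colistin reading. Flag any decline larger than replicate error. Report those points, but leave them out of fits, and do not treat a peak as saturation.

Next, convert to molar units and interpolate the responses at one concentration where all six curves still rise. Regress log molar MIC on those values. With six compounds, a correlation can guide synthesis, but it will not establish the mechanism.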